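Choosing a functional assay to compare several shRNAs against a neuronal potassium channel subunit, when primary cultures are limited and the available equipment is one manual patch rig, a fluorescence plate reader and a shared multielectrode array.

I'd use manual patch clamp as the deciding assay, after narrowing the shRNAs down without spending many neurons. It is the only one of the three that measures the potassium current directly, and it needs just a few coverslips per construct.

First rank the hairpins in HEK293 cells cotransfected with a fluorescently tagged subunit from the same species as your neurons, reading the loss of signal on the plate reader at 48 to 72 hours. The construct must contain every target site, including any in the UTRs. Take the best two and a nontargeting control into neurons, using lentivirus with a fluorescent marker at around DIV 3 to 5 and allowing at least 7 to 10 days for knockdown. Confirm knockdown by qPCR from a sister well, aiming for 70% or more.

Record once resting potential, input resistance and firing have levelled off in control cells. Any earlier, the current may still be developing, so a good hairpin can look weak even against controls of the same age. For mouse cerebellar granule neurons, DIV 14 to 18 is a reasonable guide. Other neurons may differ, so check a few cells at around DIV 10, 14 and 18 before fixing the window.

In voltage clamp, block sodium channels with 0.5 to 1 µM TTX and isolate your current with a selective blocker or a suitable prepulse. Compare current density, keeping series resistance below about 15 MΩ and compensating around 70%. Start with 12 to 15 cells per group across at least three preparations, recorded blind and interleaved. If the current can't be isolated, measure the property it controls, such as rheobase, spike width or first spike latency. Agreement between two hairpins, ideally with rescue by a resistant cDNA, is your best protection against off-target effects.

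A thallium flux assay on the plate reader is the better screen if you have many hairpins and a cell line expressing functional channels, provided the reader can inject and read every second or so. In neurons, other potassium channels tend to swamp that signal. The multielectrode array is better when the question is network activity over time, but it needs dense cultures and varies considerably between wells, so I'd save it for the winning construct.

Plate neurons as small central drops on 12 mm coverslips to stretch each preparation much further.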